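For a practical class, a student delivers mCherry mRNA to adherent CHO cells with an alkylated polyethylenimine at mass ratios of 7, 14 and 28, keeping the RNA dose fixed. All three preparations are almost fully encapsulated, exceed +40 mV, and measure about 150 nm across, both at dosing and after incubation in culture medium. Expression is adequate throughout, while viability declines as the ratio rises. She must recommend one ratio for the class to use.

Use ratio 7, the lowest tested ratio that does the job.

**Question 1. When would choosing the least polymer be risky?**

It is risky when a lipid-modified polycation binds the RNA but fails to keep the particles apart. Micron-sized aggregates can form despite near-complete encapsulation and a zeta potential above +40 mV. They probably settle onto cells, raising both expression and toxicity. One would then remake the same composition at about pH 5.4 and look for smaller particles and improved survival.

**Question 2. Which observation decides whether that applies here?**

The diameter decides it. Even the lowest ratio stays near 150 nm in medium, as the others do. There is no aggregation for acidic mixing to correct, so she can omit that experiment.

**Question 3. How should she interpret the viability trend?**

She should read it as ordinary dose-dependent polymer toxicity, probably from increasing free polymer. Ratio 7 provides sufficient mCherry with the best survival, so she can write it into the class protocol with her present mixing conditions.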